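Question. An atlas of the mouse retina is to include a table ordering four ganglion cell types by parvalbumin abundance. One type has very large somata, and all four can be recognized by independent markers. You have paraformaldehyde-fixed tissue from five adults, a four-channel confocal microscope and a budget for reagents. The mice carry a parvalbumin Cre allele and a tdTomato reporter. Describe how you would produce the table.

Model answer. The table turns signals from different cell types into an order of amounts. That works only if signal relates to amount similarly in every type. A label can be flawless about presence and absence while failing this condition.

Reporter brightness is unsuitable, since a separate promoter drives tdTomato after recombination. An antibody is more direct, but large ganglion cells can appear faint or intense depending on which parvalbumin antibody is used, even when both label the reporter-positive cells. Epitope masking is one possible explanation, though the cause is unknown. The large type could thus land at either end of the table.

I would use the reporter to check which cells stain, and require two independent antibodies to agree on how strongly. I would buy them from different hosts, preferably against different epitopes, titrate them, and co-stain all five animals, including single-antibody controls and swapped fluorophores. Within masks from the type markers, I would measure background-subtracted means and order the types once per antibody. A difference would enter the table only if both showed it and their disagreement was small in comparison. Any disputed type would stay unranked pending independent evidence, such as endogenously tagged parvalbumin.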